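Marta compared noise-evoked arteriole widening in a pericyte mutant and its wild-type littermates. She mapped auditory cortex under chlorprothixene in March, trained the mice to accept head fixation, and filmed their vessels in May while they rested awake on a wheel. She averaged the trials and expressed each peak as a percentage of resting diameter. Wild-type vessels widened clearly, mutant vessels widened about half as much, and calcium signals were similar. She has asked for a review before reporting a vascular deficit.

Marta's approach is sound, and she can go ahead with it.

The drug name deserves a moment's attention. When chlorprothixene is acting during a recording, arterioles may hardly dilate even though wide-field neuronal responses appear healthy, and a genotype difference can be lost. For animals that have to be anaesthetised, the remedy is roughly 1% isoflurane with no chlorprothixene. Dilation then comes later but remains strong, whereas levels above about 1.5% reportedly weaken it.

However, her sedated session took place in March and served only to locate the cortex. The diameters were measured in May, in awake mice, long after the drug had cleared. Repeating the work under isoflurane would only alter neuronal activity and vascular timing in a preparation already suited to studying normal coupling.

She should finish with the standard steps.

1. Confirm that each measured vessel is an arteriole inside the mapped area.
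2. Check that the genotypes contribute vessels of comparable width and depth, as these can influence the response.
3. Apply the same exclusion rule for running and image motion to both groups.
4. Average the trials for each vessel, and search for the peak in a common window suited to her awake traces.
5. Compute 100 × (peak diameter − baseline diameter) / baseline diameter, and tabulate resting diameter, onset time and peak time alongside it.
6. Summarise each mouse, then report the genotype difference with a confidence interval.

Labs do not all agree about the effects of sedation, so her own traces are the best assurance that the assay works. She should show that wild-type responses stand well above the fluctuations during silence. With that shown, and an interval that excludes zero, she can report reduced evoked dilation in the mutant.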